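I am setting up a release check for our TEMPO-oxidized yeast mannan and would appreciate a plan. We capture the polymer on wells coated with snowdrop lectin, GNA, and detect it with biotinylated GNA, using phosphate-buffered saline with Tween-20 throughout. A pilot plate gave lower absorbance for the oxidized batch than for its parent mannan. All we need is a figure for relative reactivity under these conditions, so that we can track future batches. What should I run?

Run ordinary side-by-side dilution curves in your present buffer.

Extra work is needed when a calcium-dependent lectin, notably human mannan-binding lectin, is used to compare native and carboxylated mannan. There, 5 mM calcium can exaggerate the derivative's deficit, and 30 mM or more can recover part of it. Your lectin is GNA, which binds mannose without calcium, so there is no calcium requirement to optimize. Adding high calcium to your buffer would also precipitate calcium phosphate.

Prepare replicate twofold dilutions of both polymers from stocks of known concentration, and put them on the same plate. Include polymer-free blanks and a control with excess methyl α-mannoside to check specificity. Subtract the blanks and select the unsaturated region of the curves. Divide the parent concentration by the oxidized concentration giving equal absorbance, and check that this fraction is similar at several absorbances.

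Report it as relative GNA reactivity in your stated buffer. Keep aliquots of the parent mannan as the reference for later batches.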